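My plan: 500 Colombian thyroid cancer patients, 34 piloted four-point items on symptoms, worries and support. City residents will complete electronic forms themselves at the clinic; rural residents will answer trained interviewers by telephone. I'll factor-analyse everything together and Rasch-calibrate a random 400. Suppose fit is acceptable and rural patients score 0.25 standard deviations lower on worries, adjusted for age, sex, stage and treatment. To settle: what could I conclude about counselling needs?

What I would be measuring is the worry patients are willing to report. Every rural patient tells a person, perhaps with family listening, while every city patient tells a screen. People tend to admit less distress to an interviewer, and a shift of roughly 0.2 to 0.3 standard deviations is plausible. Waiting at a cancer clinic could also heighten worry. With identical underlying needs, I could therefore see this entire difference, and it could even conceal greater rural need.

Could Rasch analysis rescue it? If a few questions behaved differently by telephone, differential item functioning tests could find them, though without separating mode from residence. But if the telephone softens all the worry answers together, the model simply records less worry and still fits. Clinical and demographic adjustment cannot help, because mode and residence coincide completely.

I could conclude only that rural patients interviewed by telephone reported less worry, which would not justify less counselling. To compare needs, I would randomise administration mode within each residence group, or use one mode and setting for everyone. At minimum, I would randomise city patients between the two procedures to estimate the shift, and ask everyone directly whether they want counselling.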